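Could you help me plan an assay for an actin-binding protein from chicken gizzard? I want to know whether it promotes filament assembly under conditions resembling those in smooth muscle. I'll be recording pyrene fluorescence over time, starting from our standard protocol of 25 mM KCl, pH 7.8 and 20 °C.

Most people would simply increase KCl to 100 mM. That can mislead: activated talin and vinculin stop nucleating that way, yet strongly stimulate polymerization in the same salt at 37 °C and pH 7.0. Such recovery isn't established for other regulators, so test yours.

Keep your standard condition as the activity control. If 100 mM abolishes stimulation, repeat that concentration at 37 °C and pH 7.0, titrating the buffer warm. Compare maximum rates with and without protein in each condition. If stimulation returns, work there. Otherwise, report detecting it only in low salt.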